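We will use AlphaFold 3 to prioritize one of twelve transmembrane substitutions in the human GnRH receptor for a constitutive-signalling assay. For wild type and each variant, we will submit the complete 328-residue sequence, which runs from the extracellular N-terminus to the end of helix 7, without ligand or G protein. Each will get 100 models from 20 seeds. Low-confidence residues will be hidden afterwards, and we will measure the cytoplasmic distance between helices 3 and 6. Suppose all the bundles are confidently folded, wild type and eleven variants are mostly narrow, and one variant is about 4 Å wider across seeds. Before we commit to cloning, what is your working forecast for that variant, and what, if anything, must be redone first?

A 4 Å widening between helices 3 and 6 is a substantial part of the opening expected on receptor activation, and well above the jitter of a confident bundle. With twenty seeds agreeing, sampling luck is a poor explanation, even across twelve variants. More models would add little.

Hiding uncertain residues does not undo their influence on the prediction, so a flexible segment could have wedged the cavity open before being hidden. That would need a cytoplasmic stretch long enough to turn back and insert, most plausibly a tail of a few dozen residues. This receptor ends at helix 7 and has no such tail. Its N-terminus lies some 30 to 40 Å away on the opposite face, and its intracellular loops are tethered at both ends. I see no reason to trim and rerun.

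One substitution changes about 0.3 percent of the sequence, so the alignments and templates should be nearly identical. The eleven narrow variants also argue against a general bias towards opening. The shift is probably the predictor's response to that residue, although the fraction of wide models is not a thermodynamic population.

The harder question is what wins in a cell. If wild type were active a thousandth of the time, a substitution worth 1 to 2 kcal/mol would raise that to roughly 0.5 to 3 percent, which is only marginally detectable. The same energy lost from folding stability could cut surface delivery severalfold, since the human receptor already leaves the endoplasmic reticulum inefficiently. Quality control acts before signalling, and loosened packing could produce both a wide model and a retained protein.

I would clone this variant, with none of the modelling redone. It is the best-motivated of the twelve, but my working forecast is no clear constitutive signal, with perhaps one chance in four of a real increase. When comparing basal inositol phosphate accumulation with wild type and empty vector, I would measure surface expression and include a GnRH response, so that a negative can be interpreted. I am fairly confident about proceeding, and much less sure of the exact odds.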